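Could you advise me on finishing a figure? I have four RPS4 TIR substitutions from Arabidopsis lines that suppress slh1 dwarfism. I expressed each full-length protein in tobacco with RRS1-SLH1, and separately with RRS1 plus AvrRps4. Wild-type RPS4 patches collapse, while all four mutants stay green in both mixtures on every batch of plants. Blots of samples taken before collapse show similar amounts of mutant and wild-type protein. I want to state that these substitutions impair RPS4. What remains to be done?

Report all four as impaired on the strength of the full-length assays you already have. You need no new constructs for that claim.

This assay becomes misleading when a TIR mutant still kills the leaf. An overexpressed receptor pair can conceal a signaling defect, so an apparently active mutant needs testing as an isolated autoactive TIR fragment before anyone calls it a passenger. All four of yours stay green while accumulating normally, which means that their defects are already exposed. A fragment result could add mechanistic detail or further support, but neither outcome would reverse your conclusion.

I would finish the work in the ordinary way.

1. Assemble the scores by leaf, comparing each mutant with the wild-type RPS4 patch on that leaf. Use the same scoring time and scale throughout.

2. Tabulate the two activation conditions separately. Give the number of collapsed patches out of the number infiltrated, and say how many independent batches of plants you used.

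3. Show representative leaves with their controls. List the contents of each mixture, making clear that the RRS1-SLH1 mixture contained no wild-type RRS1, which would suppress its autoactivity.

4. Place the immunoblots and loading controls beside the photographs, and state when you sampled. These carry much of the argument, because they exclude poor accumulation as the reason the tissue survived.

5. Write that each substitution impairs RPS4-dependent cell death under both activation conditions without an evident reduction in protein abundance. Leave the precise molecular fault open, since these assays do not identify it.

If you later want formal proof that each mutation causes suppression in its Arabidopsis line, cross the line to an rrs1 knockout and to an rrs1 rps4 double knockout. Look for stunted, defense-expressing offspring from the first and healthy offspring from the second. Your present statement can go ahead now.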